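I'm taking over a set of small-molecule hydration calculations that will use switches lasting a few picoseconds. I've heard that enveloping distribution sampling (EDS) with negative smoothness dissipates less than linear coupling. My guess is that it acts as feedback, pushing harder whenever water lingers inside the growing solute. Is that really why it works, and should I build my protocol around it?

I can rely on the effect. Averaged over both directions, EDS almost always dissipates less here, chiefly because the cavity starts opening earlier and grows more gradually. Feedback is the probable cause, but EDS also alters the average pace of coupling, and that might explain much of the saving. So I can't claim it would beat a carefully optimized or staged schedule. It beats linear coupling whichever explanation holds, and that is the choice in front of me.

I'll sample both end states for the mean μ and standard deviation σ of U_B−U_A. Those fix E(λ) = (1−λ)μ_A + λμ_B and my first setting of s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Both go into U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)], with the soft-core terms still active. Because this shifts state B, my A-to-B answer needs E(1) added back.

Duration matters too. EDS won't rescue 1 ps switches, where errors exceed 20 kJ/mol, and by 10 ps linear coupling is just as accurate. Roughly 4 kJ/mol is good enough for this job, so I'll use EDS at 5 ps.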